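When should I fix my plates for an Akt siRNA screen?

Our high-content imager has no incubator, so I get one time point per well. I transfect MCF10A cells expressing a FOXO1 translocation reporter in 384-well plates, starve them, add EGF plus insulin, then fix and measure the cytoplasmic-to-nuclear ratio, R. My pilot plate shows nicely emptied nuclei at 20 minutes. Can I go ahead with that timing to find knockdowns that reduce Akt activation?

Fix later, probably at about two hours. Under your conditions, export becomes Akt-specific only after roughly an hour, and fixation captures the same mixed early signal that live imaging would. A knockdown that really blocks Akt could still show export at 20 minutes and be missed. Normalizing to starved wells cannot correct something the stimulus causes.

Choose the time by fixing plates at 20, 60, 90, 120 and 240 minutes. On each, include unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses. Subtract the unstimulated median R from each group's median to get ΔR, then calculate f = ΔR_inhibitor / ΔR_vehicle.

Even complete inhibition should leave some early export, which fades while the vehicle wells stay high. Screen at a time when f has settled near zero for both compounds, and lower the stimulus if R is at its ceiling. Run this pilot even if two hours is convenient, since your construct's timing may differ. For knockdowns affecting only initial activation, stain for phospho-Akt instead.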